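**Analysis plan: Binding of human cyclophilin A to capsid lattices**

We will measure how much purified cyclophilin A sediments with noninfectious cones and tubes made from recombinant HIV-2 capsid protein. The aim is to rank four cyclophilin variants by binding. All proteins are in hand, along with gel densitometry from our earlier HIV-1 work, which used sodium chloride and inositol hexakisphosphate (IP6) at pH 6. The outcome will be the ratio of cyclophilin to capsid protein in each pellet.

Ratios will be interpreted only where a lattice has formed. HIV-2 capsid protein can remain unassembled even in 3 M NaCl with IP6, which would mimic absent binding. We will therefore change the anion, incubating 200 µM protein with 1 M potassium glutamate and 1 mM IP6 for an hour at 37 °C. Turbidity should develop within minutes. HEPES will hold the pH at 7.0 for cones and tubes, since acid favors spheres. Because findings vary among laboratories, we will first check both salts by pelleting and electron microscopy.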